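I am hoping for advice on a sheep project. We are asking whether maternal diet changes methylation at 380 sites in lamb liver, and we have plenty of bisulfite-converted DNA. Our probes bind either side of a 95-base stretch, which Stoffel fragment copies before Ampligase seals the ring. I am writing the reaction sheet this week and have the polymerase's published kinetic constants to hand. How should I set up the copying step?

The usual approach puts dNTPs above the polymerase's Km, but that optimizes speed while ignoring competition from empty and chimeric circles. More nucleotide can leave you fewer inserts.

Begin at 5–50 nM and incubate for 16 hours at 50 °C. Other labs have had mixed outcomes, so test your complete sheep panel at 5, 50 and 500 nM, at both 50 and 53 °C. Sequence the products, identify conditions with high insert fractions, and take the one covering the most targets. Budget for losing about half your sites from an unbalanced pool.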